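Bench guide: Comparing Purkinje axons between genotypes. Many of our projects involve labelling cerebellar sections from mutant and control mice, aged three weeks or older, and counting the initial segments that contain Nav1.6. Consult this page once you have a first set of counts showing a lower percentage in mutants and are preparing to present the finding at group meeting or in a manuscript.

1. If you used paraformaldehyde, restain before reporting even "less Nav1.6". Uneven detection can create a deficit when nearly all segments in both genotypes contain the channel.
2. Fix new brains in 3% glyoxal, 0.75% acetic acid and 20% ethanol (pH 5.0), and pilot better antibodies. Change both, because which matters more is unknown.
3. Identify segments by the enclosing Kv1.2-positive pinceau, checking that both genotypes have it. Ankyrin-G labels too many neighbouring granule layer structures.
4. Compare per-animal positive percentages only once controls approach 100%, since a large shortfall signals poor detection.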